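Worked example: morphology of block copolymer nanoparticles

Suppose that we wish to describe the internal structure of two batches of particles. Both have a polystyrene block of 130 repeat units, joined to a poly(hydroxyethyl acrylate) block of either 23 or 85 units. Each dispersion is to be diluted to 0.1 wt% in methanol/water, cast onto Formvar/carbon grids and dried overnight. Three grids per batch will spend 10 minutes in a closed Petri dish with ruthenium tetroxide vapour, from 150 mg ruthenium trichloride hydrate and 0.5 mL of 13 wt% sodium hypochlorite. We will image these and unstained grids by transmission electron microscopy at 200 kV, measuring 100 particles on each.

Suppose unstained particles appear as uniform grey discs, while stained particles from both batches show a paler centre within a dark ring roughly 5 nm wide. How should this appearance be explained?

The ring is most likely a staining effect and should not be reported as a poly(hydroxyethyl acrylate) shell. Ruthenium tetroxide reacts from the outside inward and deposits dense ruthenium oxides at the surface, so even a uniform particle can acquire a dark rim.

Could a real shell look the same? The acrylate makes up roughly 16% of one polymer's mass and 42% of the other's, so on similar cores the shells should differ about threefold in thickness. Yet both rings measure 5 nm. Polystyrene also stains readily, so pale centres suggest limited penetration. A shell may exist, but to distinguish it, vary the exposure time and stain plain polystyrene particles alongside.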